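A normal-sized PCR band seems to clear a fruit fly line of mutation after a transposon has jumped out. Yet the line can lack the protein, possibly through a small, distant regulatory lesion, and a useful mutant gets discarded.

Likewise, the program FTMap recognises drug pockets by counting clusters of simulated probes. Its cutoff, set on soluble proteins, rejects many real pockets in membrane receptors, probably in part because other sites draw probes away. Both tests demand something that only conspicuous positives reliably have.

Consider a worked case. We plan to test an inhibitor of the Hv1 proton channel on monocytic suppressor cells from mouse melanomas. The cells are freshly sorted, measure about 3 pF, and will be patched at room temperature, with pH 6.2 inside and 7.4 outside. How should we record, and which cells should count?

These subjects are unusually small, and criteria borrowed from larger ones tend to fail them regardless of identity. The customary demands for sizable currents and near-Nernstian tail reversal correspond to the band shift and the probe cutoff. Monocytic currents often stay below 100 pA, and leak pulls their apparent reversal toward zero, so many valid cells would probably be lost.

Do not require a reversal potential, and avoid repeated long steps, which these cells appear to tolerate poorly. Hold at −80 mV and ramp from −60 to +150 mV over two seconds. Subtract from each sweep a line fitted between −60 and −30 mV, and read near +145 mV. Accept stable cells whose current shrinks reversibly in acidic baths. Finally, confirm that 200 µM of the reference blocker ClGBI removes roughly 75%.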